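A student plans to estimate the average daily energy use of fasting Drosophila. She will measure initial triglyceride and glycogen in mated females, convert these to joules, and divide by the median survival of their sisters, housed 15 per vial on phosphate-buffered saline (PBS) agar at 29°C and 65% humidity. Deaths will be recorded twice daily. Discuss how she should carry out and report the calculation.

The calculation treats an observed endpoint, death, as the moment at which a store reaches zero. Yet conditions imposed to remove one resource seldom remove only that. If their other effects shorten life, the store is credited with too few days, and fuel that was never burned may be counted as spent.

Here PBS agar both withholds calories and provides mostly sodium chloride without trace metals. Flies on it can die before their reserves require. Her denominator would then be too short for the energy in her numerator, and she would overestimate daily expenditure. Survival is longer on the mineral base of the holidic diet, reaching about ten days at the extreme at 29°C. The contributions of minerals, pH and salt load are unknown, and the sparse evidence offers no factor for correcting PBS results afterwards.

She should therefore collect the survival data on 2% agar with the holidic salts, trace metals and buffer, omitting all other nutrients. Parallel vials should contain PBS agar, water agar and pH-matched base without acetic acid, which otherwise adds about 10 kcal/L. She should also measure triglyceride and glycogen near death, subtract what remains from the starting values before dividing, and state the medium, strain, sex and temperature with the result.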